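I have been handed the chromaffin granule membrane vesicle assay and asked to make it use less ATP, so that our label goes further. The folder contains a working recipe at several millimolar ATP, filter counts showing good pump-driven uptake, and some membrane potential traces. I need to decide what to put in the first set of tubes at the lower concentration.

Uptake in these vesicles peaks at a chloride concentration that rises with ATP. If I cut ATP alone, the inherited chloride could become inhibitory. Most of the potential would survive, so boosting it would not help.

I will therefore titrate chloride from 0 to 100 mM at each new ATP level, sampling closely below 20 mM, subtract concanamycin blanks and adopt the peak. For 1 mM ATP, I expect roughly 5 mM. I will balance salts with acetate and leave out sulfate, phosphate and phosphoenolpyruvate, which all suppress uptake.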